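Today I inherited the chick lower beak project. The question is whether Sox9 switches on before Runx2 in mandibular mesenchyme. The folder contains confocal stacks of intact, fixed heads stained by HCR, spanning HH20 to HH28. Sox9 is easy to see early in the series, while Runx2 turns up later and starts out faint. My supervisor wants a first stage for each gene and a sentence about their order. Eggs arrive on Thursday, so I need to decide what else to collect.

Above all, I need to freeze some heads unfixed and read both onsets from HCR on sections. The present order depends on Runx2 being absent from young mandibles, yet faint expression in packed mesenchyme is just what a fixed whole mount can overlook. The brighter gene could win merely by being easier to see.

I could add more probe, but another empty mandible would settle nothing. Nor would Runx2 signal in some other part of the embryo, which cannot tell me about sensitivity in the jaw.

So I will dissect briskly into cold, RNase-free PBS, assign HH stages by anatomy, and put the heads directly into OCT on dry ice. Blocks can wait at −80°C. I will cut the complete mandible as a 12–20 µm series on charged slides, so that I cannot skip a tiny domain.

I'll begin with standard conditions. Slides get roughly 15 minutes of cold 4% paraformaldehyde, then ethanol at 50%, 70%, 100% and 100% for five minutes apiece, then PBS, with no protease for now. I'll prehybridize for 10–30 minutes at 37°C, add the two probe sets together, and wash and amplify normally. Within 4–16 nM, I'll keep whichever concentration best separates signal from background in the youngest positive mandible. Runx2 gets the channel with the least autofluorescence, and the confocal settings stay locked.

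To believe a positive, I want it above the no-probe level in consecutive sections and in several embryos. I must revisit every stage that looked empty and continue backward until the sections are empty too. If HH20 is positive and I have nothing younger, I can only say "at or before HH20." My sentence will specify the preparation, and matching onsets will mean that I cannot order them.

The basis for this worry is slim, and poor probe access is only a suspected cause. I'll learn whether chick Runx2 is affected by setting my sections beside the old stacks.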